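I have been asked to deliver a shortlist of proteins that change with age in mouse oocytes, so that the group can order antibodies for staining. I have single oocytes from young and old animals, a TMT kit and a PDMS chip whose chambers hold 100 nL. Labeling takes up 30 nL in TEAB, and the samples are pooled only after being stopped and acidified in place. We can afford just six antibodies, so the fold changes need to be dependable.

My shortlist depends on every chamber emptying properly, since lost sample could leave weak or missing reporter signals. That makes me wary of the kit's quench. Hydroxylamine chased with formic acid can leave PDMS dark and bubbly, and bubbles push sample around and obstruct channels.

Should I drop the bicarbonate buffer in case it releases carbon dioxide? No, the quencher comes first. Tris avoids the trouble even with TEAB present, and its primary amine still mops up excess reagent.

I will add 10 nL of 200 mM Tris at pH 8 to my 30 nL, making 50 mM. Mixing could take 20 minutes, so I will shake for an hour. Then 40 nL of 10% formic acid brings me to 5% in 80 nL, which fits. Pooling and C18 cleanup follow.

Concentration thresholds and peptide losses have not been established, so I want photographs of a reagent-only run before risking oocytes. I will also add unlabeled peptide after a practice quench, and lengthen the incubation if it picks up tags.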